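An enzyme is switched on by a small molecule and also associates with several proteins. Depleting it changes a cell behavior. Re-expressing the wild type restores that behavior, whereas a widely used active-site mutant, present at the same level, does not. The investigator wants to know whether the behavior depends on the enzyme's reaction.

Rescue fails whenever any necessary function is lost. A substitution can remove both catalysis and partner binding without lowering abundance, so either loss could produce these data. Another active-site change might repeat both losses.

It follows that inactivity must be reached independently. Change one activator-contact residue in another domain, and separately delete the catalytic domain, keeping the interaction domain whole. Match expression, verify inactivity and test rescue.

If catalysis is necessary, no inactive variant can rescue. One that does therefore outweighs several that fail, while universal failure supports necessity without proving it.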